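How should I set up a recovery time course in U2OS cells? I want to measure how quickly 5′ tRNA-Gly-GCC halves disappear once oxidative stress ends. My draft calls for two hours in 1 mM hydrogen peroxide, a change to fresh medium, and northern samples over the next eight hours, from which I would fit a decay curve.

Peroxide alone leaves U2OS cells with almost no halves to follow. Arsenite induces them, but N-acetylcysteine cannot prevent that. Two hours of 100 µM menadione gives cleavage that 5 mM N-acetylcysteine blocks.

Other groups' findings vary, so compare the three against vehicle, with and without N-acetylcysteine, and track survival through recovery. Before calling the cutting oxidative, confirm that a non-thiol antioxidant, excluding ascorbate, stops it too. If your cells agree and survive, switch to menadione and start the clock at washout.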